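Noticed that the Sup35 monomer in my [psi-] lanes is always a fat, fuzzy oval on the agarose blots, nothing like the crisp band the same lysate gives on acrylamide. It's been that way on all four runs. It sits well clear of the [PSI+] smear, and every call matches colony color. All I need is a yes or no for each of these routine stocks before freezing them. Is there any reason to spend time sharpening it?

No, a fat, fuzzy monomer is normal for SDD-AGE. Agarose barely sieves a protein the size of Sup35, and there is no stacking gel to focus it, so it spreads during the run and transfer. The crisp band on acrylamide is good reassurance that the lysate is fine.

Your call depends on whether there is an SDS-resistant polymer smear. Yours is well separated from the monomer and agrees with colony color across four runs, so the assay is doing its job. Keep a known [PSI+] and [psi-] control on each blot, and go ahead and freeze the stocks.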